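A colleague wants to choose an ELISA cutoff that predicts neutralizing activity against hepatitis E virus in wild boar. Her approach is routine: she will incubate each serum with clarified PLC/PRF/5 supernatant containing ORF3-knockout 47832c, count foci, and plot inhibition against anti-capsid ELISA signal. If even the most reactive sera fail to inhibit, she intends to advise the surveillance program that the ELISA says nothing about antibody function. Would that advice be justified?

It would not, because this design makes neutralizing sera look negative however good the ELISA is. Virus released by PLC/PRF/5 cells keeps its quasi-envelope even without ORF3, and anti-capsid antibodies cannot reach the epitopes beneath. Her plot would be flat, and any cutoff drawn from it would be meaningless.

She needs to remove the membrane just as she would for wild type. A workable starting procedure is to clarify at 3,220 × g for 7 minutes, set aside an untreated aliquot, and bring the rest to 1% sodium deoxycholate from a 10% (w/v) aqueous solution. After 2 hours at 37°C, she should spin it in a 50,000 molecular weight cutoff polyethersulfone ultrafilter at 3,320 × g for 10 minutes. The retained capsids are infectious, and strong sera neutralize them at dilutions around 1:1,000 or beyond.

She should then test fourfold serum dilutions against one dose of stripped virus, set by infectious titer, and choose the ELISA cutoff from those neutralization endpoints.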